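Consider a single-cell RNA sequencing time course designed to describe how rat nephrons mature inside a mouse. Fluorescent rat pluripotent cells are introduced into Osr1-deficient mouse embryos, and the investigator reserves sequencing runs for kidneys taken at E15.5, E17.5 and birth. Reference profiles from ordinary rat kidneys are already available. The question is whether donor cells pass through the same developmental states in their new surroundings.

A time course can sample only the stages its subjects live to reach. Rat cells generally restore these kidneys only when they account for some 30–40% of tail cells, yet mouse embryos carrying so many appear unable to develop past E14.5. All three planned harvests may thus yield no rescued tissue.

The workable design uses a single harvest at E13.5 and continues development outside the embryo. Each embryo is scored for viability, host genotype and kidney number, and its tail is analysed by flow cytometry. Plotting kidney number against the fluorescent percentage, genotype by genotype, shows where rescue begins. This local check matters because the threshold and survival limit are both rough estimates. Nulls that lack kidneys at lower percentages say little about the cells' potential.

Some rescued kidneys are sequenced immediately. Others spend five to seven days on filters in DMEM with 10% serum before sequencing or staining for WT1, PAX2 and LTL. Reference rat kidneys should be cultured alongside them, since culture itself alters expression. The resulting series describes differentiation in explants and leaves renal function untested.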